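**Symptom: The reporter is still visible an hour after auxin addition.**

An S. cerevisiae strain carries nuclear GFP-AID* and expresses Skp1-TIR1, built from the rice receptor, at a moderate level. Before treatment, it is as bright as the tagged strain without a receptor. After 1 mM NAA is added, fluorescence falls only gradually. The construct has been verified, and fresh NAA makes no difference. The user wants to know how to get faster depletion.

In budding yeast, a preserved baseline and slow depletion are both typical of Skp1-TIR1. Tethering can weaken degradation here, even though it helps in fission yeast. For speed, replace the fusion with plain TIR1 under the same promoter. Nuclear clearance should shorten from around two hours to tens of minutes, while the uninduced level drops by roughly a third. If that loss is unacceptable, keep the fusion and wait two to three hours. These figures have limited support, so repeat your time course with both receptors and compare their uninduced signals with the receptor-free strain.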